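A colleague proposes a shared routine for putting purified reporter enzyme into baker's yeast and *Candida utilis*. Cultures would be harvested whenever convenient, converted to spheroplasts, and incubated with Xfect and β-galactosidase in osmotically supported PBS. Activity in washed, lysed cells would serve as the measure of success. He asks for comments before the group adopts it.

Leave both yeasts intact, and specify the growth phase and buffer instead. Xfect delivers this enzyme through their walls, and spheroplasting adds labor for a comparable total activity. Expect weaker delivery in baker's yeast.

For *C. utilis*, the routine should require YPD cultures below OD600 1, resuspended in salt-free 10 mM MES at pH 6.0. This combination is worth about two and a half times the total from the standard PBS procedure. If baker's yeast also benefits when run beside PBS, use MES for both.

Allow protein and Xfect 30 minutes together at room temperature, followed by 30–120 minutes with cells at 20–37°C. The proposed readout also counts surface enzyme, so after washing add 1% trypsin in PBS for 5 minutes at 37°C, and rewash before lysis. Include a protein-only control.

Digestion would earn its place only if wall-bound enzyme turned out to be hiding clearly better entry into spheroplasts. When delivery falls short, check by transfecting both forms in a common osmotically supported buffer and assaying matched cell numbers after trypsin. Adopt the revised routine with the digestion step removed.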